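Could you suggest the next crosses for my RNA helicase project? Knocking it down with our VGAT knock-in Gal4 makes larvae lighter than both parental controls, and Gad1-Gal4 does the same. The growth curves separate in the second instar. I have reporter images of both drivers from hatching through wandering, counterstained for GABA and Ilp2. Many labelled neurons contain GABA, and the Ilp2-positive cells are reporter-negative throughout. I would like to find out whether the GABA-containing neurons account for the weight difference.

Go straight to an intersectional knockdown aimed at the GABA-positive part of your patterns.

A detour is needed when a driver includes the insulin-producing cells. The commonly used VGAT-Gal4 does so in larvae, unlike Gad1-Gal4, so the pair can lower weight through separate neurons. Those cells then need their own knockdown and a Gal80 subtraction, even if insulin readouts are normal. Your images show that neither of your lines labels them before, during or after the stage when growth diverges. There is nothing to subtract.

1. Choose an intersection that restricts expression to the GABA-containing neurons within your driver's pattern.
2. Validate it with a reporter and GABA staining in the second instar, since the parent patterns may differ and include GABA-negative cells.
3. Drive the RNAi, confirm loss of the helicase, and weigh staged larvae against matched controls, keeping males and females apart.

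If the restricted knockdown reproduces the deficit, you can assign the requirement to those GABAergic neurons. Until then, describe the cells by their driver names.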